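Can waiting a few days make a working drug look useless? It can with drugs that both block HIV integration and silence the virus. In untreated T cell cultures, viral copies dwindle, probably as cells expressing them are outgrown. Silent copies in treated cultures persist, and the gap closes.

Yeast offers a similar surprise. With a gene-editing plasmid containing a duplicated promoter, the most vigorous colonies are often unedited, probably because recombination has relieved them of the editing apparatus. The apparent common thread is that cells excused from some expense become overrepresented by the time anyone looks.

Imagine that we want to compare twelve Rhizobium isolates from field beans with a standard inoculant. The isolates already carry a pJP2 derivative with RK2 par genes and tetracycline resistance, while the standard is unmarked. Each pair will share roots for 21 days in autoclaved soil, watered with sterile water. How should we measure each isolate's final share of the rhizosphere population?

The tempting method is to count resistant colonies. But the plasmid, like active virus or editing apparatus, is something a cell can do without, and three weeks allows its absence to spread. Here the consequence is mistaken identity. Cells that lose it would pass for the standard, and a promising isolate could be rejected.

Although par genes help plasmids persist through division, some wild Rhizobium isolates readily lose these vectors. The evidence is limited, but a few of the twelve could be affected. Grow each for about 20 generations without antibiotic, plate on plain medium, and patch at least 100 colonies onto tetracycline. Make the same measurement on singly inoculated plants at day 21, since culture may not predict roots. Use resistant counts for isolates with essentially full retention on plants. For the others, fingerprint sensitive colonies from the mixtures and credit each to its proper strain.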